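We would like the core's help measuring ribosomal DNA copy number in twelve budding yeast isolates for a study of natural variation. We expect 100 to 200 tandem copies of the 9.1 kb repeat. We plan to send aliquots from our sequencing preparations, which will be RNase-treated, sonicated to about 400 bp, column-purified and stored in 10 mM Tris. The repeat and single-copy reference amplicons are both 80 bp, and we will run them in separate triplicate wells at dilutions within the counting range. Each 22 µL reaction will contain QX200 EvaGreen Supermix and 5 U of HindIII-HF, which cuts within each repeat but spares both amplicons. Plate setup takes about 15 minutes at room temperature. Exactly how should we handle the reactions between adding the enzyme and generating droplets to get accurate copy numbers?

What is the enzyme supposed to accomplish? With intact genomic DNA, it separates tandem repeats so that they enter droplets independently. Otherwise a whole array could count as one molecule, and I would worry about allowing enough digestion time.

Does that apply to these samples? They will already be sonicated to about 400 bp. Neighboring targets are 9,100 bp apart, and 9,100/400 is about 23 fragment lengths. Even a broad size distribution should leave essentially no fragments carrying two copies, so the separation is done before HindIII arrives.

Could shearing affect the repeat and reference differently? A break inside an amplicon destroys that target, but both are 80 bp, so the losses should largely cancel. Sequence-dependent breakage could leave a small bias, which no incubation would repair.

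Does anything differ between their wells? The reference wells need much more DNA, and EvaGreen binds all double-stranded DNA, so their negative droplets may be brighter. However, the yeast genome is small, and countable single-copy loads contain little DNA by mass. The dilution factor also enters the ratio directly, and replicate wells from one dilution would share its error. That is a pipetting risk, independent of digestion time.

Could the first wells suffer from waiting fifteen minutes longer than the last? HindIII spares both amplicons, its high-fidelity form makes off-target cutting unlikely, and the polymerase is hot-start. Unequal digestion cannot change the counts of targets that are already unlinked. Purified DNA in Tris should bring no meaningful inhibitor.

So how would I handle the reactions? I would set up at room temperature as planned, mix thoroughly, seal, spin briefly and generate droplets when the plate is ready, with no added incubation, chilling or heat inactivation. The enzyme is redundant but harmless. I am highly confident that this interval will not measurably affect the dilution-corrected copy numbers.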